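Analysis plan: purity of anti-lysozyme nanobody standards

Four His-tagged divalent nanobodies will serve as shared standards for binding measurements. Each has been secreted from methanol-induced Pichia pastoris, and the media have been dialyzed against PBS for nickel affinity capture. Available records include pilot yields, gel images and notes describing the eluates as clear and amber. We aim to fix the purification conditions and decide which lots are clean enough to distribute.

Lots are usually accepted by gel densitometry, which overlooks protein-bound Pichia pigment that persists through imidazole and salt washes. We will therefore wash each immobilized nanobody with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), followed by 30 without detergent, before elution. Triton X-100 is ineffective and will not be substituted. Acceptance will require a colorless eluate without detectable absorbance at 350–500 nm against elution buffer. Because supporting evidence is narrow, we will first check recovery in treated and untreated portions, then compare their spectra and binding at matched concentrations.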